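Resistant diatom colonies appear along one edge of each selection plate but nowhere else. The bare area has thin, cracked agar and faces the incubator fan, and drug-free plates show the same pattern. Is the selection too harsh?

Probably not. The plates are almost certainly drying out in the fan's airflow, since the bare agar is cracked and the pattern also appears without drug. Keep the antibiotic concentration as it is.

1. Uneven drying is the main cause to fix. Move the plates away from the fan, seal them with Parafilm and keep them in a clear, loosely closed box with a dish of sterile water. Check that the box does not warm up under the lights.
2. Thin or sloping agar may be contributing, because the shallow side dries and becomes salty first. Pour 30 to 35 ml per 90 mm plate on a level surface, and dry only until surface moisture has gone.

To tell these apart, look at an unused plate from the same batch side on. If the agar is wedge shaped, pouring is part of the problem. If it is level, blame the airflow. Confirm the fix with a drug-free plate, which should now grow evenly, and change shelf or incubator if it still dries.

The existing colonies are worth keeping. Restreak them soon on fresh selection beside wild type, and confirm them by PCR. Do not calculate transformation efficiency from these plates, because you will have lost transformants on the dry side.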